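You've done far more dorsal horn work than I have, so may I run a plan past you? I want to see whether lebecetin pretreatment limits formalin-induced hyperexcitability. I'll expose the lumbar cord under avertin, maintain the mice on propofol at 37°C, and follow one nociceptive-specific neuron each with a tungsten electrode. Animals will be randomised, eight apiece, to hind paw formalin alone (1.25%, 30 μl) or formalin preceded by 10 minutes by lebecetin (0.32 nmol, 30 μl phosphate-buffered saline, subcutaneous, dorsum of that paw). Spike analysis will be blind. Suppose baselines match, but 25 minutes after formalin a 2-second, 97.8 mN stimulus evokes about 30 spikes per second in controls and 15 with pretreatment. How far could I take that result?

If this result turned out to be misleading despite matched baselines, I would look first at the extra injection. Only the pretreated mice receive a second needle and another 30 μl, which is a lot for a mouse paw, and neither randomisation nor blinding separates that from lebecetin.

For the prick and swelling to explain your result, they would have to halve evoked firing 35 minutes later. A saline injection usually causes a brief discharge that settles within minutes, and any lingering effect tends towards mild sensitisation. That would slightly conceal protection, and formalin is a much stronger stimulus in any case.

The more relevant possibility is that leftover fluid dilutes the formalin. At the extreme, complete retention and mixing would take it from 1.25% to about 0.6%, which could weaken the response. However, some fluid will have dispersed in ten minutes, mixing in tissue is incomplete, and the total formaldehyde dose is unchanged. A modest contribution is plausible, especially if the sites overlap, but it is unlikely to account for the whole fall from 30 to 15 spikes per second.

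You could reasonably conclude that the pretreatment roughly halves mechanically evoked firing of nociceptive-specific neurons 25 minutes after formalin, with lebecetin the likeliest cause. Express this against baseline too, since the reduction in hyperexcitability depends on how far each group rose. Giving the controls 30 μl of phosphate-buffered saline at the same site and time costs no extra animals and would secure the attribution, though I would expect the difference to persist. The claim covers this dose, given preventively, in anaesthetised mice. It would not establish a spinal site of action, since reduced input from the paw would look the same, nor analgesia in awake animals or reversal of established sensitisation.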